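Dear colleague,

Illuminating mice that lack a light-sensitive protein is meant to show normal behaviour in an optogenetic experiment. But light around the time of testing can abolish their preference for a new maze arm, possibly through distraction, concealing any deficit in the experimental animals.

The control compound CLR03 can also imitate a treatment. For unknown reasons, it injures serum-starved fibroblasts, lowering their signal so that its active counterpart seems unimpressive. Both controls do part of the treatment's work, which brings me to your plan.

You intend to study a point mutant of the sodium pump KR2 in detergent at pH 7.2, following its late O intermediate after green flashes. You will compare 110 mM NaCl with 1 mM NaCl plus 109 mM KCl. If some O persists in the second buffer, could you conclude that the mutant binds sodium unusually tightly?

Your reference also contains a possible stimulus, and its activity would mask the effect of withdrawing sodium. Potassium is your maze light or CLR03, and you could mistake its contribution for tight sodium binding.

Wild-type KR2 can pump potassium weakly, probably generating a little O. Not all laboratories agree, and your mutant needs its own test.

Please add a potassium-free buffer using non-transported N-methyl-D-glucamine, with the same 1 mM sodium, pH and ionic strength. Signal due to potassium should disappear there. Don't take disappearance as proof of proton pumping, though. O can vary independently of transport, so confirm any pumping by voltage clamp.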